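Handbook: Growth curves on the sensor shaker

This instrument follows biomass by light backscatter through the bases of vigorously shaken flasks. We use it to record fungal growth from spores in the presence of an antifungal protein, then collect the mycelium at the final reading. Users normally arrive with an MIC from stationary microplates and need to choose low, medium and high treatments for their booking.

1. Spend the first booking finding the dose range. Familiar choices such as MIC/40, MIC/20 and MIC/10 may give three flat lines. In shaken culture, a sixtieth of the plate MIC can prevent growth, and roughly half that dose can leave only a twentieth of normal biomass.
2. Match the intended flask, fill, speed, medium, inoculum and duration. The cause of the shift is unknown, and richer broth or extra spores cannot be relied on to prevent it.
3. Load an untreated flask and seven twofold dilutions from MIC/16 to about MIC/1,000. The range is wide because the evidence covers one protein and one fungus and supplies no conversion factor.
4. Weigh each harvest, since backscatter also depends on pellet shape. Extend the series in either direction until it brackets partial growth.
5. Choose treatments within that bracket and repeat them, because one doubling can erase a small harvest.
6. In the main run, compare each treated-to-control mass ratio with its pilot value to confirm that you reproduced the intended inhibition.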